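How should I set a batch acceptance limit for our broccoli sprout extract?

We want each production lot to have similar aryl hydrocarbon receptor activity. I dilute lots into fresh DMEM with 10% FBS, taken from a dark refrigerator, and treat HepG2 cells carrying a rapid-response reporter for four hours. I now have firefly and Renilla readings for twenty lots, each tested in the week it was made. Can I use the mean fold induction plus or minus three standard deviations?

The fresh DMEM with FBS in your vehicle wells is what stands out, because every fold value is divided by their signal. DMEM can activate this receptor to a few hundred times the level seen in phosphate-buffered saline (PBS), dark refrigerator or not. FBS may cut that modestly one week and almost completely the next. Your limits could mostly describe the medium, and Renilla won't correct for it.

Remeasure retained lots before setting any limits:

1. Plate cells in their normal medium the previous day.
2. Dilute extracts in warm PBS without calcium or magnesium. Use a preliminary dilution series to pick a dose that neither harms cells nor saturates the response, and equalize solvent everywhere, for example at 0.1% DMSO.
3. Assign at least three wells each to vehicle, every lot and a known agonist. Duplicate that layout with 10 µM CH-223191. Inhibition by this antagonist supports receptor dependence, though partial inhibition doesn't rule it out.
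4. Draw off the medium, wash gently with PBS, and add 100 µL per well of a 96-well plate.
5. Leave for four hours at 37°C. Inspect the cells, since they loosen without calcium, then aspirate carefully and lyse.
6. Calculate firefly/Renilla for each well and divide by the average vehicle ratio in that fluid.
7. Retest key lots in pure adult human serum, which also has little background. The order of activity can flip between fluids, so your specification must name the one used.

This advice rests on limited work in carcinoma lines. Verify it by testing vehicle in PBS, human serum and your medium on several days, with and without antagonist. A usable baseline stays low and barely drops with the antagonist.

Then run one reference lot repeatedly to learn your assay's precision, since its ability to separate similar lots is unproven. Set limits from the new values only if that scatter is smaller than the lot differences you need to catch.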